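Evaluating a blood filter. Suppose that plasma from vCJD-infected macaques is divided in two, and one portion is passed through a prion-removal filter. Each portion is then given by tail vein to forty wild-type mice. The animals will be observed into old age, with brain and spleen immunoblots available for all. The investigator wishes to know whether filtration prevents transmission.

Judge the filter on clinical signs, histology and PrP immunohistochemistry together with the immunoblots. After intravenous exposure to vCJD blood, over half of sick recipients overall are blot-negative, and tissue from such mice can transmit disease. Whether these forms occur after prion-removal filters is unsettled and must be checked in the filtered group.

Age a control group given uninfected macaque plasma alongside the others, and log limb and tail weakness. From every mouse, ill or well, fix and freeze spleen, brain with brainstem, and cervical, thoracic and lumbar cord with dorsal roots. Stain for PrP, for example with SAF-32, using positive and aged negative cord as references. This finds deposits restricted to the cord but closes only part of the gap, so grade spongiform change blind in each brain region and cord level.

Unexplained signs or lesions without abnormal PrP count as suspected disease. Exclude other causes and bioassay a selection. Present attack rates with and without spinal-only, symptom-free and suspected cases, and withhold any claim of protection that rests on blots alone.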